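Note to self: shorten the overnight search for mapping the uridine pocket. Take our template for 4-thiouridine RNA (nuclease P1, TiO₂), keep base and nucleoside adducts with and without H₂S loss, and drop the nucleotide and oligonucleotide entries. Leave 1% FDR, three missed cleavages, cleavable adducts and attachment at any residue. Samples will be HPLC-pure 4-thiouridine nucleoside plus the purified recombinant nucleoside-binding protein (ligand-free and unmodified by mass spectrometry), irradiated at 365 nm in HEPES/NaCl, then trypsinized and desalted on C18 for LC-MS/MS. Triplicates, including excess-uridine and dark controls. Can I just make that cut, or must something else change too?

The nucleotide and oligonucleotide entries exist because digesting crosslinked RNA can leave phosphates and neighbouring residues on a peptide. Here the photoreactive species is a single nucleoside with no phosphate. Its HPLC purity and the ligand-free, unmodified protein leave no credible source of longer adducts, and nothing in HEPES/NaCl would build them. Removing those entries discards candidates that the sample should not contain.

The retained entries fit the expected chemistry. Irradiation at 365 nm excites the same thiobase whether or not it sits in RNA, so adducts with and without H₂S loss remain appropriate. The glycosidic bond can break during handling or fragmentation, which the base entries and cleavable setting accommodate. Attachment at any residue avoids prejudging the pocket, and three missed cleavages allow for an adduct obstructing trypsin.

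An inherited enrichment step could have caused trouble, since standard TiO₂ capture relies mainly on phosphate and would be poorly suited to these products. However, the stated preparation goes from trypsin to C18, which retains the adducts through their peptide portion. Crosslinked peptides may be scarce without enrichment, but a digest of one purified protein is simple enough to make direct analysis reasonable. A small number of matches also makes a 1% FDR estimate coarse, though keeping impossible adducts would not cure that. Free nucleoside might label exposed surfaces outside the pocket, and the excess-uridine samples address this by showing which sites are competed. The dark samples expose assignments that do not depend on light, while triplicates show which sites recur.

The reduced search matches the material being analysed, and the existing controls cover the main ways of misreading it. Make the cut and leave the other settings as they are.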